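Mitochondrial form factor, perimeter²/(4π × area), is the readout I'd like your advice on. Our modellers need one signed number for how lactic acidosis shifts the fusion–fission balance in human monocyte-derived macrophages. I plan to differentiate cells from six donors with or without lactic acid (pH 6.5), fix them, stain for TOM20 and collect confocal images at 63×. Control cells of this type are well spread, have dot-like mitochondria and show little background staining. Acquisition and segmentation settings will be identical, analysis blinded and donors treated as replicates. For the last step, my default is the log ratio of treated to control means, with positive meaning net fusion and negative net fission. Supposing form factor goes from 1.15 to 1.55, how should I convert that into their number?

Your default gives ln(1.55/1.15), or about +0.30, and your donor replication and blinding would make that a fair comparison of segmented shapes. Calling it fusion requires more, because form factor tracks fusion only when each outline is one connected mitochondrion and elongation comes from joining.

Low background and well-separated dots should make the outlines reliable in your controls. However, you only describe the controls as well spread. Differentiation at pH 6.5 could leave macrophages smaller or rounder, crowding their mitochondria. Confocal imaging cannot separate surfaces closer than roughly 250 nm laterally, and does worse axially, so neighbours would merge even with identical settings.

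Could that produce your shift? One circle has a form factor of 1, while two just touching and segmented together approach 2. Starting from 1.15, you would reach 1.55 if about half the objects were such pairs, or fewer were larger clusters, without any fusion. Fission into fragments that stay clustered could even give a positive value. Crowding could also recur in all six donors, so replication would not expose it.

Subtracting the circular baseline or changing the logarithm cannot repair this, and TOM20 outlines cannot tell you whether touching objects share a matrix. Even true elongation would describe accumulated structure, since fusion and fission rates are equal at any steady state, apart from biogenesis and removal.

I would therefore report the mean of the six donor log ratios, about +0.30 here, with its confidence interval, only as a change in apparent shape. For the modellers, measure how far a locally photoactivated matrix marker immediately spreads in live cells from both conditions. Give them the donor-averaged log ratio of that connected volume, labelled as a connectivity shift, because it distinguishes joined mitochondria from crowded ones.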